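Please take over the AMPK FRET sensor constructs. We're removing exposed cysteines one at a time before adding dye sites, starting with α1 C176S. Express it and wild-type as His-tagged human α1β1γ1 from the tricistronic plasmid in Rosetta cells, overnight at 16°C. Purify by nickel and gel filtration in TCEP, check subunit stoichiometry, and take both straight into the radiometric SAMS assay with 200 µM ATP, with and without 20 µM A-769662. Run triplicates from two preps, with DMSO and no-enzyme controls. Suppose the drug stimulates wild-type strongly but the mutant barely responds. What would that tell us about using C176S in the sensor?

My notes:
Before ordering anything, I need to work out what a flat drug response would mean. Poor assembly could produce it, but gel filtration and subunit stoichiometry should expose that, and two preps guard against a bad batch. Oxidation differences are unlikely in TCEP. The ATP and drug concentrations are ordinary, β1 is the responsive isoform, and strong wild-type stimulation would vouch for the reagents.

What bothers me is going straight from bacteria into the assay. The usual interpretation of fold activation presumes comparably phosphorylated enzymes. Rosetta has no upstream AMPK kinase, so the activation-loop threonine, conventionally Thr172, will be essentially unmodified. A-769662 can still stimulate that form, but it depends heavily on phosphorylated β1 Ser108, which helps form the drug pocket. Here that phosphate would have to come from AMPK's own weak activity during expression or the assay.

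Cys176 sits in the activation loop, two residues from that threonine and away from the drug site. A serine there could lower the activity of the unphosphorylated kinase, leaving Ser108 poorly modified and the drug ineffective. It could also destabilise the active loop conformation only while the loop lacks its phosphate. Either way I would see a pure, intact complex that barely responds, reproducibly in both preps, yet might behave normally once activated. Dividing by basal activity won't help, especially with counts near the no-enzyme background.

So that outcome would show that C176S differs in the unactivated state, without establishing that it has lost allosteric regulation or is unsuitable for the sensor. I'm confident about the ambiguity, though I can't predict whether the mutant will recover.

I'll split each prep, treat half with CaMKK2 and MgATP, remove the upstream kinase, and assay both halves. I'll also blot for phospho-Thr172 and phospho-Ser108. If the mutant responds like wild-type once both sites match, C176S stays, for a sensor used in phosphorylated form. If it still fails, I'll try another substitution at that position.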